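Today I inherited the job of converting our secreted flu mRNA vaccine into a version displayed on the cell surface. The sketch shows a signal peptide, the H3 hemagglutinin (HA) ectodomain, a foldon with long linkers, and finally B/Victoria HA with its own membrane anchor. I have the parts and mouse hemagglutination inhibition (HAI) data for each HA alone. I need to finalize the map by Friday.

Using B's own anchor is convenient, but it forces B behind H3. An upstream antigen can weaken the B response despite foldons and long linkers, and I have no reason to think anchoring prevents that.

I will redraw it as signal peptide, B ectodomain, foldon with linkers, then H3 carrying the anchor. Any future antigen must also stay downstream of B.

The evidence covers little strain diversity, so I will confirm surface expression and compare HAI against both strains with a concurrent group given the HAs on separate mRNAs.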